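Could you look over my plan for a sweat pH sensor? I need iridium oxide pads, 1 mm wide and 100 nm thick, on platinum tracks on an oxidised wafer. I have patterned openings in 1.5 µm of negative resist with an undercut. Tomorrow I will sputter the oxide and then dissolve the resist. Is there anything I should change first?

Keep your resist. A tenfold margin becomes doubtful when a coating such as Nafion is spun from a dilute dispersion. It arrives as tens of micrometres of liquid and can dry as a sheet across low walls, so 15–20 µm resist is the starting point there.

Your oxide is sputtered, so there is no liquid layer, and an undercut wall fifteen times the film thickness is ample. Deposit with the wafer kept cool, soak in your usual remover with gentle agitation, rinse, and inspect the pad edges for fences.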